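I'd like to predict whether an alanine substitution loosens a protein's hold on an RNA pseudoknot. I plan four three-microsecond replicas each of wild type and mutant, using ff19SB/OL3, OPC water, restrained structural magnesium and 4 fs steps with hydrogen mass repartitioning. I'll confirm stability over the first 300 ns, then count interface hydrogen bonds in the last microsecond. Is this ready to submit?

You are validating the model in one time window and taking the answer from a much later one. A small bias in the forces can remain hidden while a network of contacts holds, and emerge only after several have given way. An early check cannot reveal that kind of slow failure.

Your networks are the interface and the pseudoknot. If both complexes deteriorate late, a real effect of the substitution could vanish. If the mutant happens to go first, you could blame alanine for the model's behavior.

OPC keeps some complexes intact for 500 ns, but can disrupt intricate RNA folds after that. It can also break much of a protein-RNA interface in microsecond runs, though evidence for this is narrow and the cause unsettled. Switching to polarizable O3P is no cure, since with ff19SB/OL3 it can disorganize the protein's loops and termini within hundreds of nanoseconds.

Before submitting, add matched wild-type and mutant runs with ff14SB/OL3 in SPC/E and its corresponding ions. Changing only the protein force field won't do. Review four 500 ns replicas of each before extending, and plot interface and pseudoknot tertiary contacts across all three microseconds. Apply identical hydrogen-bond criteria everywhere, and credit the substitution only where the wild type holds together, treating disagreement between setups as unresolved.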